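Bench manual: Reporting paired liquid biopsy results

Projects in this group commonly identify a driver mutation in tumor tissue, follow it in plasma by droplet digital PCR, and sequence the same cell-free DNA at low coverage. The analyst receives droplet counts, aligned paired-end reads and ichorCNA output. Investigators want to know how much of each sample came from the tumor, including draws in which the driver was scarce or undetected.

1. Leave the expected range open to tens of percent. The PCR limit applies to one target and cannot bound total tumor DNA.
2. Above all, determine the project's own baseline from independently established low-burden cases and healthy samples outside the reference set. Some pipelines settle near 5% despite 6× reads and low-purity tuning, while many return zero even when tumor DNA is present.
3. Withhold numbers at that baseline, but regard much higher values as credible even without mutant droplets. Seek support in tissue profiles and serial draws, because the frequency of true PCR misses is uncertain.
4. If lower values are essential, add fragment sizes, which carry further information. Compute GC-corrected ratios of 100–150 bp to 151–220 bp fragments in 5 Mb bins. Train a random forest on their first two principal components, arm-level aneuploidy summaries and fragment-length normal-mixture weights to predict ddPCR allele fraction. Double the output for diploid heterozygous drivers.
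5. Validate on wholly withheld patients, scoring the low range separately, since high values flatter performance. Use in residual disease remains unproven.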